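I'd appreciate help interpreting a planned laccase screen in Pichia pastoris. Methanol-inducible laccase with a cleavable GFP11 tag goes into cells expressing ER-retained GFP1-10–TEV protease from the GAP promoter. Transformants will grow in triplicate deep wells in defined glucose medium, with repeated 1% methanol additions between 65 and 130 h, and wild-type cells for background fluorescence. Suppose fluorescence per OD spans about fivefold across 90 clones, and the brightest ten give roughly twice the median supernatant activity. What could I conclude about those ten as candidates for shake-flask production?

The GAP promoter keeps the sensor in production throughout growth, which could cost the cells some growth or folding capacity. However, all 90 clones inherit the same sensor cassette and fluorescence is normalised to OD, so that shared load is unlikely to create a fivefold spread or reorder the clones. Your supernatant assay also independently confirms that the bright clones release more active enzyme.

You could conclude that the screen has enriched for better secretors and that these ten are good shake-flask candidates. Take them forward alongside a median clone and choose the winner by activity per litre, since their exact order and twofold advantage may shift with flask aeration.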